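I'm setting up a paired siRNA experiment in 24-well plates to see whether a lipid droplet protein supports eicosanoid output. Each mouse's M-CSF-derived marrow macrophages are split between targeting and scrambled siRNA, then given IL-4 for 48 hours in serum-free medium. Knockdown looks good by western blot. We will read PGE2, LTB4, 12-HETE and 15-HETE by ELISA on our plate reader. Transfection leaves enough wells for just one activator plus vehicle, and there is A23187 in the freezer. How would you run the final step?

To see a decrease, your scrambled controls must sit well above each kit's detection limit. A standard A23187 pulse (2.5 µM, 15 minutes) may leave these particular macrophages near that floor. I would order one lot of sterile-filtered Staphylococcus aureus-conditioned medium, which usually elicits much greater output across the COX and LOX pathways.

Move the cells into 0.5 mL PBS with 1 mM calcium chloride per well. Add 5 µL conditioned medium to reach 1%, and give each siRNA its own vehicle wells with 5 µL uninoculated broth. Collect after 3 hours at 37 °C and prepare the supernatants as the kits require. Assay the diluted stimulus alone for interference, and measure cell survival and protein.

Experience with this stimulus varies between groups, so begin with one mouse's scrambled wells. For each analyte, calculate stimulated amount per milligram of protein divided by the vehicle equivalent. Retune concentration and exposure if there is little rise or the cells die. Your HETEs may still be modest, because IL-4 does not guarantee Alox12 or Alox15 expression here.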